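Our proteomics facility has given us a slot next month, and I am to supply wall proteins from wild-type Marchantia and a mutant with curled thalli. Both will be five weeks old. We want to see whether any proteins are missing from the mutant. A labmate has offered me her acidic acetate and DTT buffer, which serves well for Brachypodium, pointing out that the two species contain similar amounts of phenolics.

Similar amounts do not mean similar behavior. Marchantia probably holds more of its phenolics in the wall, near plentiful oxidases, and her buffer could leave me with something like black coffee. A protein that seems missing might simply have been modified by oxidized phenolics. I also can't count on removing the pigment by gel filtration later.

Hardly any DTT is reactive at this acidity, so I want the phosphine reductant TCEP there before the blades turn. For both genotypes, I'll make the grinding mix 10 mM in TCEP and 20 mM in DTT just before use. The rest is 5 mM sodium acetate, 0.4 M sucrose, about 1% PVPP and protease inhibitors. Setting pH 4.6 comes last, since TCEP hydrochloride is strongly acidic.

That dose has not been optimized, and I don't know whether TCEP alone would suffice, so DTT stays. One early run per genotype, from 35–40 g each, should show whether I get well-resolved bands. Some light brown color is normal.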